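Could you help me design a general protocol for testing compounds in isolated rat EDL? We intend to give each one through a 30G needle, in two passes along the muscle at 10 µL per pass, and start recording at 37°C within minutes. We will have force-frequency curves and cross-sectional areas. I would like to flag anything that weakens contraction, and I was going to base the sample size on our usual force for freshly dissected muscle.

Base it on 0.7 times that force. Your delivery procedure lowers maximal specific force by roughly 30% before any compound acts, so the freshly dissected value would have you flagging harmless compounds. It would also inflate the difference you expect to detect, because a 10% drug effect is smaller in absolute terms on a weaker baseline.

Set up four groups with the same interval from dissection to testing: untreated, dry needle, vehicle and compound. Keep the path and handling identical in the last three.

Make your comparisons at 100–200 Hz. The procedural deficit is clear there, whereas it can slip past you at 1 or 60 Hz.

Subtract the dry-needle mean from the untreated mean to get the cost of the procedure. Subtract the vehicle mean from the dry-needle mean to get the cost of the fluid, which should be undetectable for saline at your volume. Then compare each compound with the injected vehicle, and flag it only if it falls below that group.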